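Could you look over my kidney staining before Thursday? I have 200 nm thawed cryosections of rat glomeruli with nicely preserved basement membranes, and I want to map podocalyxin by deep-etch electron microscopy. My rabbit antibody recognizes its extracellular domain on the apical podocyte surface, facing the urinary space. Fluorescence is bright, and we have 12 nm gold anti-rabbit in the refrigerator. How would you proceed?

Use your primary followed directly by the gold anti-rabbit. Block with BSA, incubate with primary overnight at 4°C, wash, and apply gold for two hours. Wash again and fix in 2% glutaraldehyde. Include a section without primary to judge background.

An unconjugated bridging antibody is worth adding when the target lies inside dense matrix, such as the glomerular basement membrane, which gold conjugates seem to enter poorly. Your epitope faces the open urinary space, where gold can reach it. A third layer would needlessly move the particles farther from their target.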